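Can turning a leaf over make it wetter? Some infrared indices of water in wheat read higher from below than from above, although the leaf has only one water content. Tissue structure or composition probably affects the wavelengths being compared.

Listeners asked whether a tone rises or falls have a similar difficulty. They answer partly by its overall height, so a steep fall starting very high gets called a rise. In both cases, something irrelevant adds to the reading and is mistaken for the property sought.

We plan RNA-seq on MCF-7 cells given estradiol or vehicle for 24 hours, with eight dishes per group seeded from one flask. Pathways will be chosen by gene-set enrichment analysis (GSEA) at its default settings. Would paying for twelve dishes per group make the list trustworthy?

The list rests on a derived score, and replication cannot remove an unwanted ingredient from a score. Here that ingredient is read count, which enters the signal-to-noise ratio as height enters a listener's judgment. When dispersion, the variation beyond counting noise, is low, abundant genes score more for the same fold change. Permuting samples strips these extremes from the null distribution, so a few such genes can make an unremarkable pathway significant.

Dishes from one flask often have low dispersion, so twelve could mislead just as eight could. Keep eight for now, estimate dispersions with edgeR, and plot scores against mean count in bins of 1,000 genes. If the spread keeps growing beyond a few tens of reads, give all expressed genes to preranked GSEA, unweighted, with gene-set permutation. Correlation between genes inflates that test's significance, so confirm the leading pathways with a correlation-aware test such as camera.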